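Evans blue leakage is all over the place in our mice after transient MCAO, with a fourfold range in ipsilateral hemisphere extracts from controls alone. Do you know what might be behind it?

My first suspect is real variation in infarct size and reperfusion, since leakage follows both. Dye delivery and washout come next.

1. The strokes may differ. Use Doppler criteria for occlusion and reperfusion, hold temperature at 37 degrees, fix the sampling time, and record any haemorrhage.
2. The dose may vary, especially with partly missed tail injections. Give filtered 2% dye at 4 ml/kg intravenously, keep circulation time identical (two hours is reasonable), and save plasma before perfusion.
3. Dye may remain in vessels. Perfuse with a fixed volume of heparinised saline, about 30 to 50 ml at 5 to 10 ml/min, checking that the outflow clears.
4. Extraction may be inconsistent. Weigh the tissue, standardise solvent volume and incubation, spin until clear, and make standards in blank brain extract. Fluorescence at about 620 nm excitation and 680 nm emission is more sensitive than absorbance.

The quickest check is your contralateral values. If they rise and fall with the ipsilateral ones, suspect dosing, washout or extraction, and normalise to the contralateral side or plasma. If they are tight, the strokes are probably responsible, so photograph slices before extraction and compare leakage with lesion size.

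In C57BL/6 mice, closing the common carotid during occlusion can add posterior cerebral artery infarcts. If your leakiest brains have hippocampal or thalamic damage, try leaving it open, with a 1.5 mm filament coating and the pterygopalatine artery temporarily tied to limit collateral flow. This may not hold everywhere, so pilot it and recheck posterior slices.

If it stays noisy, IgG immunostaining lets you measure leakage and infarct on adjacent sections without injecting anything.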